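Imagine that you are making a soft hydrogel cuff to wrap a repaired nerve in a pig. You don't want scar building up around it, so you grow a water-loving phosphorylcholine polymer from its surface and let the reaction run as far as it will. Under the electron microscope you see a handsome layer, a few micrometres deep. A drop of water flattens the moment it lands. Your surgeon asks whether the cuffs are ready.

Most of us would say yes, but both observations should make you hesitate. Growing that much brush can roughen a gel, and the roughness seems to outweigh the benefit of all that bound water. You could get several times more scar than if you had left the cuff alone.

So put coated and bare cuffs under an optical profiler, and keep the settings the same. If yours are severalfold rougher, start again with sacrificial initiator in the solution, one molecule for every ten of monomer. Why ten? Chain length is about conversion times monomer concentration over free initiator concentration, and chains of about ten units leave the surface smooth.

Now, the new cuff will look disappointing. You won't see a layer, and the water drop will barely change. Look for surface phosphorus to show that the brush is there, and confirm that roughness hasn't risen.

Such a slight coating can prevent encapsulation. The evidence is narrow, though, and comes from mice, so include bare cuffs in your pigs and measure the capsules yourself.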